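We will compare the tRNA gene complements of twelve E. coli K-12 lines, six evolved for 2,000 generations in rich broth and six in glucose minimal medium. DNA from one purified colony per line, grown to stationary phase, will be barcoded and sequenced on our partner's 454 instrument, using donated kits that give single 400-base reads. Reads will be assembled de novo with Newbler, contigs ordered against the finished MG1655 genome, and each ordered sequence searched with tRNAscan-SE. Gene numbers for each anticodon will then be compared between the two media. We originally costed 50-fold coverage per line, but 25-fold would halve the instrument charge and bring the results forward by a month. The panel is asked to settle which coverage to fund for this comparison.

For ordinary single-copy sequence, 25-fold 454 coverage should assemble nearly everything, so my first inclination is to take the saving. I need to check, though, whether this pipeline can count tRNA genes at either depth.

Homopolymer errors could spoil an occasional gene prediction, but they should be uncommon in the consensus and similar across media. Rich broth could inflate coverage near the replication origin, but stationary-phase harvesting largely removes that. A single colony misses variation within a line, yet still gives a legitimate genotype from each of six independent replicates.

The read length worries me more. K-12 has seven nearly identical ribosomal RNA operons of about 5 kb, and their spacers carry isoleucine, alanine and glutamate tRNA genes. Other tRNA genes sit in tandem arrays of identical copies. Unpaired 400-base reads cannot span the operons or the longer arrays, so Newbler is liable to collapse copies or break contigs there. Ordering contigs against MG1655 makes the result look like a chromosome, but does not restore missing copies, and filling gaps from the reference would merely impose its counts. Those same repeats also promote recombination, making them likely places for real gains and losses. A duplication between two operons could add several tRNA genes and still assemble as one copy. I could thus get matching counts from different genomes, or differing counts from assembly accidents. Doubling coverage makes no read longer.

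The reads still hold copy information in their depth, and the stationary-phase DNA helps here. At 25-fold, a 10 kb segment receives about 625 reads, so a doubling would be obvious. One copy gained or lost in a short array, or a swapped operon spacer, is much harder to call. Fifty-fold would reduce the sampling noise by only about 30%, and I would still want a direct measurement.

I would fund 25-fold, and I am confident that 50-fold would not rescue counts taken from assemblies. The counts should instead come from reads mapped to MG1655, using depth to detect duplications and deletions, with part of the saving spent on locus-specific PCR across the operon spacers and tandem arrays, sequencing products where size is ambiguous.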